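A routine PCR is meant to tell microbiologists which surface antigens a Listeria isolate carries. It reads genes that usually accompany those antigens, but some strains have gained or lost the genes while keeping their surface unchanged. They are filed under the wrong serotype, however often the test is run.

Fly geneticists identify mutant lineages by fluorescence that appears when a repressor gene is lost. In the larval central brain, stem cells can also silence the intact gene, probably epigenetically, so nonmutant lineages glow. The mechanisms differ, but in each case two populations satisfy a rule thought to define one.

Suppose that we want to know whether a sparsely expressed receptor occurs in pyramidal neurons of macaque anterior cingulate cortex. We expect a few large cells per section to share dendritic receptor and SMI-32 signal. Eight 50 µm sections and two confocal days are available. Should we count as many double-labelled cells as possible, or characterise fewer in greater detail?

SMI-32 positivity is our rule, and it too admits a second population: large multipolar neurons that are probably interneurons. They would enter the tally as mistyped isolates and false clones enter theirs. If the receptor is confined to interneurons, a bigger count would merely lend precision to pyramidal expression that does not exist.

Choose the detailed examination, and withhold even "putatively pyramidal" until it is complete. Use some sections for stacks connecting each labelled dendrite to its soma. Accept only pyramidal cell bodies with a dominant dendrite toward the pia, leaving isolated processes unclassified. On the rest, combine the same receptor stain with neurogranin, an independent principal-cell marker. Genuine pyramidal expression should show up there too.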